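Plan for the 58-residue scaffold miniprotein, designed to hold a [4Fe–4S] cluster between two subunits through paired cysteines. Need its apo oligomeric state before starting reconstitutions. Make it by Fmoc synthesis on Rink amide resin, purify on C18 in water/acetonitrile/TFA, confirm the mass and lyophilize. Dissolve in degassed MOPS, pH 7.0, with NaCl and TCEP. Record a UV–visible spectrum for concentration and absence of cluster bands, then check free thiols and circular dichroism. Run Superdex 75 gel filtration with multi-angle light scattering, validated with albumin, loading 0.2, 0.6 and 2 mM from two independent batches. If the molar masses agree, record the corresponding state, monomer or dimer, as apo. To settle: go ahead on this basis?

Cysteines positioned to share a cluster could also join two subunits through disulfides, giving a dimer unrelated to the reduced apo state. Here, acidic purification suppresses oxidation, the buffer is degassed and contains TCEP, and free thiols are checked. Enough oxidation to mimic a clean dimer in both batches is unlikely.

A bridging metal is subtler, because zinc could bind all four cysteines without producing cluster bands. However, synthetic peptide never encounters cellular metals, and C18 purification in TFA protonates the thiols and removes bound zinc. Contamination would have to come afterward. As a rough estimate, a 100 µL injection at 2 mM contains 200 nmol of peptide and needs 100 nmol of zinc to dimerize fully, whereas a column volume of clean buffer might supply a few nanomoles. Trace metal would affect a small fraction, most noticeably at the lowest load, and would hardly give a constant dimer mass across a tenfold range.

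Dilution on the column could separate a weak dimer, but appreciable association should appear as a mass that rises with loading. Agreement would support one predominant state over the eluted concentrations. Residual trifluoroacetate inflates the powder's weight, yet concentration is measured optically and the counterions exchange during gel filtration. A chain of roughly 6.5 kDa scatters weakly, but these loads should provide enough signal, and an error of a few percent in the refractive index increment cannot confuse monomer with dimer. Unusual shape or mild column retention would shift elution without changing the light-scattering mass, while circular dichroism checks folding.

None of these risks is large enough to justify a change, so the work should go ahead as planned. Concordant masses can be recorded with good confidence as the apo state in this buffer and concentration range.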